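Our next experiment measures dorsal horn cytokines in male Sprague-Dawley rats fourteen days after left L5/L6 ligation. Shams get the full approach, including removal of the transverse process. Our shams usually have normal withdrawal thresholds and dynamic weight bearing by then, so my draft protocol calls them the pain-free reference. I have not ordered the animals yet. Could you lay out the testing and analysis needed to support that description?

Add age-matched naive rats to the order, and measure how intensely every group reacts to strong forces. At two weeks, shams can remain hyperalgesic on the operated side while passing your usual tests, because neither probes well above threshold. The evidence is limited and other labs' results are mixed, so use this plan to check your own strain and surgery.

1. Test both hind paws before surgery and on day 14, with naives on matching dates. Blind the scorer where possible, although scars will reveal who had surgery.
2. Apply plantar filaments in ascending order from about 0.008 to 100 g. Give five applications each, at least five seconds apart. Keep going after withdrawal appears, and record any passive lifting.
3. Give 0 for no response, 1 for slight contraction without movement, 2 for withdrawal, 3 for shifting the body away and 4 for licking or biting the paw. Average by filament.
4. Find threshold by linear interpolation at a mean of 1.2. A drop indicates allodynia.
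5. Compute the area under max(mean score − 1.2, 0) against force, from that paw's preoperative threshold to the top filament. Use identical limits and force scales in both sessions to exclude previously innocuous forces.
6. Subtract the first area from the second and replace negatives with zero. This pushes even naive averages above zero, so also examine the signed differences.
7. Compare left-paw scores across groups with Kruskal-Wallis and Dunn's tests. Expect high scores after ligation and no excess in right paws. Present thresholds and weight bearing separately.

Declare recovery only if the sham-naive confidence interval excludes a meaningful excess, based on naive test-retest variation. A nonsignificant result in a small cohort is insufficient.

If an excess persists, write "surgical controls" or consider day 28. Take naive tissue in either case, since residual surgical effects might narrow ligated-versus-sham differences, although that is unproven. I would also drop "pain-free," because this procedure assesses neither spontaneous nor wound-site pain.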